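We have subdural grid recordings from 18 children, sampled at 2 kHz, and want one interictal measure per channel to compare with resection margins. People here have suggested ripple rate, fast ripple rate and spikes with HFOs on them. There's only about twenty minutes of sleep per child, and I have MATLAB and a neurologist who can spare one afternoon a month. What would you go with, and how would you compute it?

I'd use the rate of spikes with ripples on them. Ripple rate alone includes much physiological activity, while fast ripples are specific but often too sparse on standard grids. Twenty minutes is generally enough.

Take artifact-free NREM sleep, ideally at least two hours from seizures, remove bad channels and use a bipolar montage of neighboring contacts. Detect spikes with the Janca MATLAB detector, then ripples with the RMS detector in RIPPLELAB, starting at 80 to 250 Hz, 5 SD and at least four cycles. Count spikes with a ripple within 50 ms of the peak and divide by clean minutes.

Sharp spikes ring when filtered, so spend your neurologist's afternoons checking that the ripples are visible in the raw trace. Prepare about 30 random candidates per child, blinded to resection and outcome. Tune on the first few children, then freeze the settings and validate on the rest. Strong gamma bursts can also pass the filter, so if you need a strictly ripple-band rate, measure each oscillation's peak frequency on the unfiltered signal and count those below 80 Hz separately. They may still mark epileptic tissue.

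For each child, calculate the fraction of events inside the resection and compare it with seizure outcome, deciding beforehand how to treat pairs that straddle the margin.

Fast ripples are a good alternative if your recordings are unusually quiet and most children show them. If ringing proves unmanageable, try the spike ripple detector from Chu and Kramer's group. Keep plain spike rate as a comparator, to show whether ripples add anything.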